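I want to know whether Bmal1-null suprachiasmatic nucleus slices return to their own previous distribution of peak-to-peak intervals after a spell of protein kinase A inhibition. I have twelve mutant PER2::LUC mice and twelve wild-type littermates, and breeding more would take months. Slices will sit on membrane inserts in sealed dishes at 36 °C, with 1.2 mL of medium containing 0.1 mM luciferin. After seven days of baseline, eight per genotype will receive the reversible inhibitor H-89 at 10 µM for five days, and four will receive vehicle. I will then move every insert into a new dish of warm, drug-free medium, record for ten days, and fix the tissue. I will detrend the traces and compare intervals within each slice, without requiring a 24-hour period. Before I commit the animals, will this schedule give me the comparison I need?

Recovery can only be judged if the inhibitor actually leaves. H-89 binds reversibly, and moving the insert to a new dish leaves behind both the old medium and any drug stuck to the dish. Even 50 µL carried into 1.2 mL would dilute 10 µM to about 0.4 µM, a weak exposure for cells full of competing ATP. That arithmetic describes the medium, though, and cannot tell me whether the rhythm will restart. Here I have to rely on what has been found experimentally in these slices. After days in H-89, wild types resume at once, but most Bmal1-null slices stay arrhythmic after one medium change and restart only after a second. The evidence is limited and the cause unknown. With my schedule, I risk fixing tissue that has given no recovery intervals, and mistaking that for a lasting drug effect.

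I will therefore change the schedule before committing the animals. After the first transfer I will record for five days, then move every insert, including vehicle and wild-type slices, into another 1.2 mL of warm, drug-free medium with 0.1 mM luciferin and record for ten more. The best gap is not established, and I cannot assume that extra rinses on the first day would substitute. Counting how many mutants resume after each transfer will show whether mine needed the second. I will accept only repeated peaks as recovery, and compare those intervals with each slice's own baseline before fixing anything.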